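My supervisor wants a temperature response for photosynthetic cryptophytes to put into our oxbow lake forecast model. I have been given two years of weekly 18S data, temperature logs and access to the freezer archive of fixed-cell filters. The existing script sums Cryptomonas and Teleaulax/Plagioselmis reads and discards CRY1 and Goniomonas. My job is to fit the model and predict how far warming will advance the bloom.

An 18S read does not record whether its cell had a chloroplast. Aplastidic cryptophytes can be numerous and seem to land in the very genera this script retains. If they thrive here in cold water, I would teach the model that the algae like cold, and every forecast would inherit that error.

So I need a new calibration series before fitting anything. I will run CARD-FISH, an amplified fluorescent hybridization, on the archive with CryptoB and separately with a CRY1 probe. After testing specificity and chlorophyll retention in known phototrophs, I will classify each labeled cell by chloroplast autofluorescence. Plastidic cryptophytes divided by DAPI-stained eukaryotes, times eukaryotes per milliliter, gives the concentration my model should reproduce. Only then will I fit temperature terms and run the warming scenarios.

Counting a few dates to derive one correction is tempting, but the plastidic fraction shifts with season. The evidence behind my concern is slim, so I will also track aplastidic cells minus CRY1. I would trust the old script only if that remainder stayed small throughout.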